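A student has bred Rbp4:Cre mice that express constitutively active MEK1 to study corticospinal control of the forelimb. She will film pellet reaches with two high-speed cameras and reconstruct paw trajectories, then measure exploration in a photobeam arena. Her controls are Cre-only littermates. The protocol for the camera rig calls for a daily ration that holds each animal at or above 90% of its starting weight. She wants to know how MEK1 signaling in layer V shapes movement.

**1. Why is the ration unsafe for these animals?**

Rbp4:Cre also recombines in the liver, which enlarges when MEK1 is activated. Such mice can sicken and die under even mild chronic restriction, although the cause and frequency of death are unknown. Extra liver mass could also hide wasting, so an acceptable weight is no guarantee.

**2. How should she get them to reach?**

She should first check liver size and recombination in a few mutants and littermates. After at least a week of sucrose pellets in the home cage, two habituation days and two shaping days, she should film one 5-minute session daily. Both genotypes lose their chow for just 2-4 hours beforehand, starting with two, and otherwise eat freely. She should inspect body condition daily, stopping fasts and calling the veterinarian if illness appears.

**3. Would fewer beam breaks demonstrate layer V dysfunction?**

No. Liver disease can itself reduce locomotion, and Cre-only littermates do not share the enlarged liver. She should report lower spontaneous activity, possibly systemic in origin. Assigning it to layer V requires a manipulation confined to the brain.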